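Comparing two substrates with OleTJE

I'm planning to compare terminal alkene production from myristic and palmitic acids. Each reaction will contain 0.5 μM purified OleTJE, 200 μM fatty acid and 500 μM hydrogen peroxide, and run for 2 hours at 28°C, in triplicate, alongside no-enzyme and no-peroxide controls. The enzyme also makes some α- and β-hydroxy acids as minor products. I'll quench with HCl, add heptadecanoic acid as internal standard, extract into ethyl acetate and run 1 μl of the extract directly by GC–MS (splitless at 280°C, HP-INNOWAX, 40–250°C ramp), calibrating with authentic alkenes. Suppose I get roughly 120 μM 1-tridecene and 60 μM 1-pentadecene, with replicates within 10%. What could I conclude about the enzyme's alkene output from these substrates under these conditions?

Direct hot-injection GC was developed for volatile, thermally stable compounds, and it assumes that nothing else in the extract turns into the analyte. Tridecene and pentadecene suit it well. The underivatised hydroxy acids are less stable, and a β-hydroxy acid can in principle lose water and carbon dioxide to give the same terminal alkene as the enzyme.

The size of that contribution is limited, however. Erasing the difference would require about 60 µM more inlet-derived alkene in the myristate extract, equivalent to 30% of the starting substrate. That is incompatible with hydroxy acids being minor products. As a rough illustration, 20 µM β-hydroxy acid with a quarter converted would add only 5 µM. Heating also sends these compounds towards unsaturated acids and aldehydes, so complete conversion to alkene is unlikely. Silylating an aliquot would refine the yields, but the comparison does not depend on it.

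The method also relies on reasonable recovery, and heptadecanoic acid will not track evaporation of a hydrocarbon. With capped reactions and no solvent evaporation step, losses should be modest. They would also affect tridecene more, understating its lead.

Palmitate is less soluble than myristate, so equal nominal concentrations need not be equally available to the enzyme. That could contribute appreciably to the difference, but it is part of the conditions being compared and does not make the measured output wrong.

With clean controls, the supported conclusion is that OleTJE produces about twice as much terminal alkene from myristic acid as from palmitic acid under these conditions. The yields are roughly 60% and 30%, corresponding to about 240 and 120 alkene molecules per enzyme. These are two-hour endpoint yields, so they do not establish a twofold difference in initial rate or catalytic efficiency.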